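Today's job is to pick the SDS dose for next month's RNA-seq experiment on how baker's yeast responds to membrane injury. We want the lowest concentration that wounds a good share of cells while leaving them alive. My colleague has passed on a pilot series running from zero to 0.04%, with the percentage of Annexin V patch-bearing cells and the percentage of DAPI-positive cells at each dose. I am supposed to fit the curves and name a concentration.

Neither curve can set the dose yet. The Annexin count includes bud scars, which display phosphatidylserine in unharmed cells. With roughly half the cells scarred, that could be a big baseline, and I can't treat it as constant if SDS alters the share of mothers.

So I'll rerun the series with Calcofluor white as a second stain and collect full stacks. A patch over a chitin ring gets dropped. A patch over a chitin dot stays, as wounds gather chitin. I'll plot 100 × (cells with a patch off the scars) / (cells scored), logging lysed and solidly stained cells separately. The scar effect rests on little evidence, but my zero dose will show whether we have it.

The DAPI curve would push me toward too harsh a dose, because fast calcium-dependent resealing seems to keep most wounded cells unstained. At my candidate dose, I'll run 15-minute uptake on undigested cells with SDS, 20 mM EGTA, both and neither. I want high uptake only with both. That supports the choice, though EGTA may exaggerate the actual wounding.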